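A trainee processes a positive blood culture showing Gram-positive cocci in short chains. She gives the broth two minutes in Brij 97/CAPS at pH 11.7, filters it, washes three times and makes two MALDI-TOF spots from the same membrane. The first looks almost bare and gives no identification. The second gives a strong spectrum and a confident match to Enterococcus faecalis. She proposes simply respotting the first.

**When would the buffer be suspect?**

Suspect it when a species fails repeatedly although its colonies identify. Thick-walled Cutibacterium acnes and Neisseria meningitidis can behave this way, reportedly through lysis and loss during filtration.

**Does that explain her blank spot?**

No. The same membrane supplied a strong spectrum, so enough cells were retained. The bare spot points to poor transfer.

**How should she proceed?**

She should respot, add 0.5 µL of formic acid, dry, and add 1 µL of matrix. Performance varies between laboratories, so she should confirm against the routine subculture as usual.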